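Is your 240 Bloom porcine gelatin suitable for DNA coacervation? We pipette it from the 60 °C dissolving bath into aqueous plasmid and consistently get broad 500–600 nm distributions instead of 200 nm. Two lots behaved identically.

Yes, 240 Bloom porcine gelatin should work, provided it is type A. With two lots behaving identically, the likeliest problem is that the gelatin is too hot when it meets the plasmid. Check these in order:

1. Cool before mixing. Dissolve the gelatin hot, then equilibrate both solutions at 37 °C, combine and vortex for one minute. Hot mixing gives large, uneven particles, possibly because compact packing needs gelatin's helical structure, which is lost above about 40 °C.

2. Check the charge balance. Nearly neutral complexes clump, so screen gelatin:DNA weight ratios from 20:1 to 100:1 and choose one slightly to either side of zero zeta potential. Purified water at about pH 6 usually suffices. If binding is weak, try pH 5 in 5 to 10 mM acetate, and avoid PBS. If your recipe uses sodium sulfate, titrate it downward.

3. Lower the concentrations. Concentrated droplets coalesce faster, so try twofold and fourfold dilutions at the same ratio, aiming for 20 to 50 µg/mL final DNA.

The best temperature may vary with gelatin and buffer, so make your usual preparation beside ones mixed at 37 °C and room temperature. Markedly smaller particles implicate hot mixing, while little change points to charge or concentration. Include a gelatin blank, since it can form clusters on its own.

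If the particles stay large, try a type A grade of around 60 to 100 Bloom, whose shorter chains gel less readily.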